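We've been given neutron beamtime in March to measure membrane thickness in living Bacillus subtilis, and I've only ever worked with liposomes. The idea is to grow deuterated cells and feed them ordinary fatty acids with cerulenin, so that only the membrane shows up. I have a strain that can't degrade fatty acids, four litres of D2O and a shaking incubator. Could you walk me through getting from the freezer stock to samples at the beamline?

I'd grow the cells in about 90% D2O with ordinary glucose, which roughly matches them to 85% D2O buffer.

1. Streak onto LB, then grow a colony at 37 °C in M9 glucose with trace metals, adding 50 mg/L tryptophan for a 168 derivative.

2. Adapt through 5 mL cultures at 50%, 75% and 90% D2O, transferring before stationary phase to avoid lysis and sporulation. Filter sterilise the media, expect slower growth and freeze adapted stocks.

3. Titrate each batch of cerulenin, freshly dissolved, around 50 µg/mL. Supply anteiso-C15:0 and palmitate at 8 mg/L each, carried on 10 g/L fatty-acid-free BSA. You want growth with fatty acids and none without.

4. Plan on five to eight small 1:20 passages under those conditions, transferring at an OD600 of 0.8 to 1.0. Clearing native fatty acids and adapting the cells can take much longer than dilution predicts. Your strain may differ, so run GC-MS of the methyl esters at every passage until chains you didn't supply, such as the iso-branched ones, are negligible. Each time, include a cerulenin tube without fatty acids, where growth means the block has failed.

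5. Rehearse at full scale by February, harvesting at an OD600 of 0.5 to 0.8. Pellet at 4000 g for ten minutes, wash three times in 85% D2O saline buffer with glucose, magnesium and cerulenin, and resuspend near 5 mg dry weight per mL. Allow about 50 mL of culture per mL of sample. Check viability and fatty acids after four hours in a cuvette at 25 °C.

6. For the run, grow fresh duplicate cultures at the facility from fully passaged cells, arranging lab access and biosafety approval now. Include cells passaged on an H/D blend of each fatty acid, matched to the buffer, as your background. Order those early, since deuterated anteiso-C15:0 may need custom synthesis. Untreated deuterated cells are a rougher fallback. Save a pellet of each for GC-MS.

7. Measure samples, background, buffer and final wash over roughly 0.01 to 0.3 Å⁻¹. Unlike liposomes, cells settle, so request a rotating holder. Save short frames to catch changes, and plate cells afterwards.

Budget one litre of D2O for trials, two for the run and one in reserve. After subtraction, a lamellar fit gives the hydrophobic thickness, which should be similar to that of a fluid liposome bilayer.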